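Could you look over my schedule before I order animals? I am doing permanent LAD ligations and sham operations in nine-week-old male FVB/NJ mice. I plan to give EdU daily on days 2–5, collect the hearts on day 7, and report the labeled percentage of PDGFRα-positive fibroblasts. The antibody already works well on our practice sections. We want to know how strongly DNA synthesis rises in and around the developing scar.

Your schedule fits your question. Early injections mislead when the target is cardiomyocytes, which in this model make DNA mostly around days 12–15, long after those doses have cleared. You are scoring fibroblasts, and their proliferation is strongest during the first week.

Go ahead with dosing on days 2–5 and collection on day 7. For each mouse, divide EdU-positive fibroblast nuclei by all fibroblast nuclei and multiply by 100. Keep scar and border counts separate, and compare them with matching regions in the shams, using mice as your replicates.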